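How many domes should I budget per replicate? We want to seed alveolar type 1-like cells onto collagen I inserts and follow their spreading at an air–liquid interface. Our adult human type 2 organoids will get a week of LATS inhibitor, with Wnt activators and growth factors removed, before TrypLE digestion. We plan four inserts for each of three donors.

Your budget assumes that the strongest conversion supplies the most usable cells. Yields often rise with treatment and then fall again. When chemists label ketones in natural organic matter, a large reagent excess gives almost as little product as an underdose, and nobody knows why.

Your extra push is withdrawal on top of LATS inhibition. This can make adult organoids small, vacuolated and very hard to dissociate intact, also for unknown reasons. A budget based on staining would overestimate your supply, and poor spreading might merely reflect injury.

Put the inhibitor into complete expansion medium, where AGER still appears and organoids keep growing. Start with 10 µM TRULI for seven days. Digest at 37°C, pipetting and checking every four minutes for up to thirty. The culture will be mixed and its type 1-like cells mostly transitional. The viability gain hasn't been quantified, so count live AGER-positive singlets per spare dome for each donor, divide your seeding requirement by that figure, and add a margin.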